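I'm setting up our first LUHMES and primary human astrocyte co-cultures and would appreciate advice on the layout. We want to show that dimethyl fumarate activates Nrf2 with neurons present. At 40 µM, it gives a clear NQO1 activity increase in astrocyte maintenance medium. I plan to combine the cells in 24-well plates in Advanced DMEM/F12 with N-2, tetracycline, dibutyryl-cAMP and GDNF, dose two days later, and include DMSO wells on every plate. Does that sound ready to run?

Run one small medium comparison first. Your neuronal base can turn up Nrf2 in astrocytes by itself, so I would expect the drug to give about 1-fold over DMSO, or slightly less. The DMSO wells would be elevated too, and an active drug would look inactive at any sample size.

1. Set up astrocytes without neurons, at the density you intend for co-culture, in three media: maintenance medium, your LUHMES recipe and Neurobasal with B-27.
2. Wait your planned two days, then add DMSO or 40 µM dimethyl fumarate. Assay NQO1 about 30 hours later, diluting the strongest lysates to make sure the assay itself has not topped out.
3. Divide each medium's DMSO value by the maintenance DMSO value, and call that B. Divide each drug value by its own DMSO value, and call that F. If the cells have a fixed maximum, F falls to about the maintenance F divided by B. The warning sign is a large B alongside an F close to 1.
4. Test any raised baseline with Nrf2 siRNA and a non-targeting control. NQO1 responds to other regulators too, so you need to see that only the Nrf2 siRNA removes the rise.
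5. If you find saturation, swap the basal medium. This is the step that matters most. Nobody knows which ingredient is responsible, but the rise does not require cAMP or GDNF, and neither tetracycline nor N-2 has been implicated.
6. Pick a medium that keeps B around 1 and retains induction. Check that LUHMES cells differentiate in it and that the drug works with both cell types together. Base your replicate count on that response and its variability.

I would start with Neurobasal/B-27, but the evidence is slim and applies to astrocytes alone with 20 mM added KCl, so your own co-culture check is essential.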